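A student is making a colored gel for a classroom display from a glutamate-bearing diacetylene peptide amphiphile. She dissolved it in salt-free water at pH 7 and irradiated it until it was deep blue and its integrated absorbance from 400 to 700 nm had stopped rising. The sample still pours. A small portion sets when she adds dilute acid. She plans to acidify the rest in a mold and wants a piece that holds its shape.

**1. When does gelling such a peptide with acid cause trouble?**

It can do so when the acid goes in before irradiation. Removing charge may strengthen assembly while reducing polymerization, apparently because the monomers must sit in a specific orientation to react. In that case, one starts at pH 7 and compares polymer absorbance across several pH values.

**2. Does that concern apply to her batch?**

It does not. She has already irradiated the neutral liquid until its polymer signal leveled off. The covalent backbone exists, and mild acidification will not undo it. No remaining step depends on monomers being positioned to react, so the acid only has to make the fibers form a network.

**3. What should she do next?**

She should go ahead as planned. She can add dilute acid in the proportion that set the small portion, leave the mixture in the mold, and tilt it to see whether it holds. Firmness is the right criterion here, because shape is what she needs. There is no reason to run a polymerization screen.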